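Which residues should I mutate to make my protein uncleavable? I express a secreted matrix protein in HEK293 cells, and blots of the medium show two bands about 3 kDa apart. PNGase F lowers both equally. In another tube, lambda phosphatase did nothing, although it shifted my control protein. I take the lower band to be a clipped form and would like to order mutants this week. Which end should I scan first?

Before ordering, try phosphatase on the deglycosylated protein, because you may have no cleavage site to find. Glycans might hide a phosphate's shift, or glycans or folding might block the enzyme. Your control excludes neither possibility.

Denature some medium, add nonionic detergent, and digest with PNGase F. Split it, add phosphatase buffer and manganese to both halves, and give only one the phosphatase. Incubate and blot them together. If the bands merge and keep their combined signal, phosphorylation is the likely cause. If they survive complete digestion, cleavage becomes worth pursuing.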